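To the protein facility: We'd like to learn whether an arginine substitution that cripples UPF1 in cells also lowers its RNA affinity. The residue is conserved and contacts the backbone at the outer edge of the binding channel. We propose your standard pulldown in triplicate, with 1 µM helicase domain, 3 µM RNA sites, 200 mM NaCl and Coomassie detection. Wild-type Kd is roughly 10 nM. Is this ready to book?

Thanks for the details. Your design asks both proteins to clear a single low bar, and such tests score weakened and normal activity alike. Yeast geneticists meet this with splicing reporters: a mutant can make much less spliced product and still grow, since growth takes so little.

Your equivalent of growth is staying on the beads. With sites at 300 times Kd, a tenfold weaker protein would be about 95% bound going into the washes. All three replicates could suggest that affinity is untouched when it isn't.

Despite the conservation and the phenotype, removing one contact from this extended channel may barely dim the band, probably because the others are enough at micromolar concentrations. Other groups' results are mixed, so your mutant needs its own measurement. Please add a gel shift with trace RNA and 1 nM to 1 µM of each protein, or book biolayer interferometry for association and dissociation rates, and base your affinity claim on that.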